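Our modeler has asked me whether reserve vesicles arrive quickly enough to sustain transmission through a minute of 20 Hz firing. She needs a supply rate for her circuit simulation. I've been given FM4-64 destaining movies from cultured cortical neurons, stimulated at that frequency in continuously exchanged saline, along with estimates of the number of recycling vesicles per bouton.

The natural first move is to multiply the fitted decay constant by pool size. But FM4-64 can ride back inside on retrieved membrane despite perfusion. If half does, I'd halve her supply rate and build false depression into the simulation.

I'll record anew with the scavenger Advasep-7, about 1 mM, flowing from the wash through every train. Findings vary between labs, so I'll also test fast-dissociating FM2-10 in that solution. If it destains no faster, she gets my estimate. Otherwise, I must improve dye removal first.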